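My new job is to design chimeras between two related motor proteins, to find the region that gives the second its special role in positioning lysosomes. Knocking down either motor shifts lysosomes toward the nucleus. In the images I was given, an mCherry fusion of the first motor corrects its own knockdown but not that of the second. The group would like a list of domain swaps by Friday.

Every swap assumes that the native first motor cannot replace the second, and so far I only know that its fusion cannot. Self-rescue does not close that gap. mCherry might leave enough activity or partner binding for the usual job but too little for the other one. I could spend months mapping a region that merely compensates for the tag.

My first order will therefore be knockdown-resistant, untagged versions of both motors, with mCherry made separately from the same vector. Each knockdown will get empty vector, either untagged motor or the old fusion. I will score lysosome position against unrescued and control cells, and run an immunoblot so that I do not confuse dose with a tag effect.

If the untagged first motor covers for the second, there is no failure to map in this readout at that dose. If it fails despite adequate expression and self-rescue, while the second succeeds, I will build the chimeras, also untagged. There is little evidence on how often tags mislead this way, so Friday's designs will be conditional on this check.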